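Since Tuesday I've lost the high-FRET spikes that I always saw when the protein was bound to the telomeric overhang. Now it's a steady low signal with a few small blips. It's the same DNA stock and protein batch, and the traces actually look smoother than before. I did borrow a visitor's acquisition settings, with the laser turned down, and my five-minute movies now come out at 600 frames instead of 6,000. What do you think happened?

The borrowed settings are almost certainly averaging out your spikes. Five minutes in 600 frames is 500 ms per frame, compared with your previous 50 ms. A 50 ms jump from 0.2 to 0.8 now reaches only about 0.26, which explains both the blips and the smoother traces.

Go back to 50 ms and restore your old laser power, since short frames need more light. Check gain and binning against an old movie's metadata too.

To confirm it, average an old trace's donor and acceptor intensities in blocks of ten frames and recalculate FRET. It should resemble the new ones. If the spikes stay missing at your old settings, try a fresh protein aliquot and fresh buffer. Repeat any movies since Tuesday that you need for kinetics.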